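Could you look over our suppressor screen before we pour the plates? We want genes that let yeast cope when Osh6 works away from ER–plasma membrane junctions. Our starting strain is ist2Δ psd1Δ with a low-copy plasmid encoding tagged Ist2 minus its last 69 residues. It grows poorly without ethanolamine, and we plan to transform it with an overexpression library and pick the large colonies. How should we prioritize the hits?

One would normally treat that strain as having relocated Osh6, but your hits might merely compensate for missing Ist2 function. With its plasma membrane anchor gone, the long linker appears prone to aggregation, and choosing dimmer transformants is no dependable cure. Findings vary among labs, so check several transformants against full-length Ist2 and an ER marker before screening. If signal is faint or punctate, rebuild: attach the Osh6-binding segment, 704–761, through a spacer to a well-behaved ER protein. This is untested, so confirm perinuclear localization, Osh6 recruitment and the growth phenotype first.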